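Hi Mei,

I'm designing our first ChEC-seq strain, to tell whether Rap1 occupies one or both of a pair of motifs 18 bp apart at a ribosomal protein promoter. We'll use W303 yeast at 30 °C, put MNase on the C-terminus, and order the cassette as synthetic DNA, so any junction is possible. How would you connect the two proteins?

Start with where the connection begins. Reeling in an attached enzyme brings it closer to the end of its carrier, and if that end stands away from the target, the enzyme may lose contact entirely.

Rap1's C-terminal domain is predicted to perch above its DNA-binding domains. That is probably why an eight-residue linker gives no detectable cleavage, so a compact design could make both your sites look vacant. Shortening doesn't sharpen Abf1 or Reb1 either.

Order the proven linker of about 33 residues, with its triple FLAG and cloning residues, then MNase 83–231. Check for calcium-dependent smearing on a gel by about 2.5 minutes before making derivatives. Get your resolution from the analysis: a single Rap1 site can give three peaks, so learn that pattern at isolated motifs, then mutate each of your pair in turn.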